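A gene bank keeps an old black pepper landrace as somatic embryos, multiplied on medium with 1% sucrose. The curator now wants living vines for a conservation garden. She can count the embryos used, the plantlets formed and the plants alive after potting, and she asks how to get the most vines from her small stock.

Most people would simply raise the sucrose to 3%. But each vine must both form and survive, so yield = conversion fraction × survival fraction. Sucrose converts most embryos yet leaves weak taproots. Expect to lose about half after potting, so that yield is roughly 0.8 × 0.5 = 0.4.

Instead, convert in hormone-free liquid Schenk and Hildebrandt medium with 3% glucose replacing all sucrose, then pot directly. Taproots grow thick, and both fractions can approach one. Evidence covers few varieties, so first follow a little of this landrace through hardening on each sugar.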